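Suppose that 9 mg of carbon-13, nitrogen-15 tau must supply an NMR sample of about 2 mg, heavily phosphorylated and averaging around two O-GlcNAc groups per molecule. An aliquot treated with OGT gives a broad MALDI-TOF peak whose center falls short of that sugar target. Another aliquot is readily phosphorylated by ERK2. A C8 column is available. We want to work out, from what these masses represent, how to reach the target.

The broad peak hints at molecules with different sugar counts, some already meeting the target. If a proportion p(n) carries n sugars, the mean count is Σn·p(n), which equals the mass gain over identically labeled, unmodified tau divided by 203 Da.

Selection raises that mean only if p(n) differs between fractions. Sugar shifts C8 retention slightly, so narrow fractions of unphosphorylated tau do differ. Phosphorylation creates many additional species, whose retention spread probably swamps that shift. Every fraction then has roughly the crude mean, and no pooling rule can improve it.

Using ERK2 first thus multiplies the crude sugar count by a small factor, below two, but removes selection. Using it last preserves selection and leaves the phosphate total nearly intact.

The procedure follows directly. Glycosylate, fractionate, and pool from the highest count downward. Rejected molecules still have free sites, so desalt them and repeat. Phosphorylate the combined, desalted pools, and divide the further gain by 80 Da to count phosphates. The net benefit is not well measured, and running aliquots in both orders would establish it for this batch.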